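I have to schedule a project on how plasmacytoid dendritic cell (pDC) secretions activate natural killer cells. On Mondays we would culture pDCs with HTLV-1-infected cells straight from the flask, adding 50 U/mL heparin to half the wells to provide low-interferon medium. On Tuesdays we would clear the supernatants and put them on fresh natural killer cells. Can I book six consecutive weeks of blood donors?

The whole calendar hangs on an attachment competitor working against material that is still stuck to the cell that made it. Success against dispersed particles doesn't guarantee that. A matrix can screen particles from competition, and a long, sticky competitor may draw the responding cell closer.

Cells straight from the flask keep their viral biofilm, and heparin probably couples it to the pDCs. Our "low" medium would then be the richer one. With no measurement between Monday and Tuesday, we could spend six weeks concluding that less interferon means more killer-cell activation.

My working prediction has to be that heparin gives more pDC contacts and more interferon with intact infected cells, and no discernible difference in transmission. The evidence is too slight to say how much more, and a transmission assay couldn't tell me what is in the medium.

I'll book only a pilot for now, with 20,000 cells of each type per well and each donor split among no treatment, a heparin titration and the envelope's receptor-binding domain. I'll need imaging time at 4–5 hours for conjugates and an interferon assay at 20–24 hours. The domain should supply the low-interferon medium, provided a domain-only control shows that carrying it over doesn't itself alter killer-cell activation. Once that is confirmed I'll book the six weeks, with interferon measured in every batch before transfer.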